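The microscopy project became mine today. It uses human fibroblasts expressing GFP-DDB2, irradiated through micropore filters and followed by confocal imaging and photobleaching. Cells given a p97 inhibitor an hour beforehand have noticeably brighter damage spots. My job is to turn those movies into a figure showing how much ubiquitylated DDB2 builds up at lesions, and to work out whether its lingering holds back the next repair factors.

What does brightness actually tell me? GFP reports DDB2 whether or not it carries ubiquitin. An hour without p97 activity can strongly suppress UV-induced ubiquitylation, as an hour of proteasome inhibition can. Presumably existing conjugates hold on to the ubiquitin that the response needs. My brightest spots might contain the least modified protein, so I need a direct measurement.

I'll begin with untreated dishes, give 30 J/m² UV-C, and sample several times around 15 minutes. After denaturing lysis and nuclease treatment, I'll capture GFP-DDB2 and probe for ubiquitin and GFP.

At the peak, I'll compare vehicle with inhibitor added an hour before, at, or just after UV, each with a mock-irradiated control. Adding it late makes sense but is unproven, and it must beat vehicle to earn a place. My readout will be ubiquitin divided by recovered GFP-DDB2, scaled so that mock-irradiated vehicle equals one. I'll also examine XPC ubiquitylation and, if possible, free ubiquitin. If both substrates lose their smears, depletion becomes more plausible.

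The lingering question needs genetics. I'll put wild-type DDB2 or the ubiquitylation-deficient version lacking residues 1 to 40 into knockout cells, confirm ligase assembly and modification of other substrates, and repeat the photobleaching. I should design for a modest effect, roughly a third longer residence. Next I'll image XPC and TFIIH in both lines, then add inhibitor to the mutant. If their recruitment falls while DDB2's stays put, the drug is doing something beyond retaining DDB2. Knockout cells alone would confuse matters because they lose XPC ubiquitylation too.

I shouldn't assume the outcome. Reports from different groups conflict, the ubiquitin shortage is inferred, and whole-cell evidence on two proteins may not extend to isolated chromatin or other timings. Until I've checked our cells, the axis will read "DDB2 accumulation."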